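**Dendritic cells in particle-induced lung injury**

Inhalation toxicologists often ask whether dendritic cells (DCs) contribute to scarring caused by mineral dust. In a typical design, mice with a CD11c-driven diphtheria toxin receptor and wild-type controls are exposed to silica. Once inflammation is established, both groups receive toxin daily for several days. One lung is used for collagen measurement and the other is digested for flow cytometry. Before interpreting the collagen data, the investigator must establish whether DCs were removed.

Base that judgement on individual subsets. During repeated depletion in inflamed lung, CD64+ inflammatory DCs may accumulate beyond control levels while conventional DCs are lost. Total MHCII+CD11c+ and CD11b+ DC counts can therefore stay flat after effective treatment. This behaviour is known from a single fungal allergy model, and its extent after silica must be checked directly.

First exclude macrophages with combined markers, since CD64 alone would also remove inflammatory DCs. Using dust-exposed controls to set gates, count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs. Express the depletion of each as 1 − (mean count in receptor-bearing mice / mean control count).

Next, subtract the control mean from the treated mean for every non-overlapping subset, including unclassified cells. These differences sum to the change in the total, and conventional losses offset by inflammatory gains demonstrate masking.

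Finally, confirm that plasmacytoid DCs and alveolar macrophages declined alongside cDC1s. Because alveolar macrophages take up silica, their loss also prevents any collagen difference from being attributed to DCs alone.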